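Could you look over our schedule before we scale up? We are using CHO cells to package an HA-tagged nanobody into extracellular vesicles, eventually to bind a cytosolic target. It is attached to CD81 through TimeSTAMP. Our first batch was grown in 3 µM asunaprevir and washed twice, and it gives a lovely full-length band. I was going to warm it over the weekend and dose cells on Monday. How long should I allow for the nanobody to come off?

The balance of free and fused cargo in isolated vesicles is effectively final, so your nanobody will probably still be attached on Monday. Make a new batch with no asunaprevir at any stage. NS3 apparently cuts slowly enough to let some cargo load anyway.

Harvest about 48 hours after transfection, purify, and use or freeze immediately. Your existing batch can serve as the uncut reference.

Probe lysates and equal particle numbers for HA, including an unanchored nanobody control. Work out free/(free + fusion), but scale up whichever condition gives the most free nanobody per particle. Verify enclosure by protease protection with and without detergent.

This advice rests on limited work with CD63 and Cre, so check your own construct at 0 and 24 hours at 37 °C. If you need more free cargo, try the Synechocystis DnaB mini-intein carrying C1A and S155D.

Finally, test delivery separately at 48 hours, ideally against fusogen-bearing vesicles. You may need chloroquine for endosomal escape, so titrate around 50 µM and track viability.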